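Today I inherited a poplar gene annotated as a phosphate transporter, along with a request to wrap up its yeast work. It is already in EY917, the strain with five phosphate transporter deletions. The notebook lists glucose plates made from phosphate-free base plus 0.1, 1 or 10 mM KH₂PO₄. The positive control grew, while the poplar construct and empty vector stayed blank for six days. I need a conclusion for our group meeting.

KH₂PO₄ was the only phosphorus on those plates, so modest uptake might never have produced a colony. I'll provide basal nutrition with 1 mM glycerol-3-phosphate, starting in the preculture. After washing and four hours without phosphorus, I'll repeat the series with and without that supplement, adding zero-phosphate plates. The empty vector will also feed on it, so only a phosphate-dependent lead over that control will suggest weak transport. The approach has a short track record, so I'd verify any lead with radiolabeled phosphate. My conclusion must wait for both series.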